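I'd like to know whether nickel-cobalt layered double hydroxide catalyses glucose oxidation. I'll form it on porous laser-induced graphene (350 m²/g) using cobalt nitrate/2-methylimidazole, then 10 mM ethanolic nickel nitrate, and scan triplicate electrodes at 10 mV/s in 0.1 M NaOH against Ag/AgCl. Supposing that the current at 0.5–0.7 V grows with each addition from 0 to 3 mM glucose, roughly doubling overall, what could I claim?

The measured current includes everything that passes charge at the electrode: double-layer charging, oxidation of the nickel and cobalt centres, oxygen evolution at the upper end, and glucose oxidation. The useful evidence is the part that grows when glucose is added.

The graphene deserves consideration first, since its large area could give substantial charging current and surface redox features. Those contributions are already present at zero glucose, however, and have no reason to rise with millimolar additions. To explain the result, the carbon itself would have to oxidise glucose fast enough to match the whole background current. Glucose oxidation on metal-free carbon is sluggish at these potentials, so a bare electrode should give broadly overlapping scans with at most a small increase. By contrast, 0.5–0.7 V in 0.1 M NaOH is where nickel and cobalt are in oxidised states that react readily with glucose, are reduced by it, and are then reoxidised by the electrode. The support probably contributes mainly conductivity and area.

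A second possibility is that the background grows with time, since fresh hydroxide films can activate on cycling, and successive additions are also successive scans. This would have to double the current while keeping pace with the additions. Activation generally levels off, so it is an unlikely explanation once the glucose-free scans overlap. It would also enlarge both the anodic and cathodic metal peaks, whereas glucose turnover tends to raise the anodic current and shrink the return peak. Oxygen evolution likewise has no reason to double with so little glucose.

The result would support the claim that the nickel-cobalt hydroxide electrode electrocatalyses glucose oxidation in alkali, with a concentration-dependent response up to 3 mM and the hydroxide as the active component by far the likeliest reading. A bare graphene scan would quantify the support's small share. The layered structure, the oxidation products and any advantage over either metal alone would need separate evidence.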